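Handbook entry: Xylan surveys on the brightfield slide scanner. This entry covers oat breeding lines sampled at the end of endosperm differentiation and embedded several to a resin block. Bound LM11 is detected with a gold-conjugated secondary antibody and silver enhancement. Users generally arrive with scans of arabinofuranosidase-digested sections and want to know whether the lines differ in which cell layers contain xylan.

Score alkali-treated slides. Silver marks only sites that LM11 reaches, and the enzyme leaves three to four subaleurone layers largely inaccessible, probably because acetyl groups remain.

1. Soak sections in 2 M urea for 30 minutes to swell the walls, then rinse in PBS.
2. Expose the hidden xylan with NaOH. Conditions need piloting, so begin at 0.1 M for 30–60 minutes at room temperature and adopt the mildest that gives maximal labeling on intact, attached sections.
3. Prepare enzyme-only and buffer-only neighbors to locate masking.
4. Rinse until neutral to protect the antibody, then limit background with 1% BSA in PBS for 30 minutes.
5. Allow LM11 an hour at room temperature and a night at 4 °C to bind.
6. Match silver development and scanner settings so that layers can be compared.
7. Verify specificity after alkali. Both xylanase and competition with wheat arabinoxylan should eliminate staining.

Report location only, because darkness does not measure content. Acetylation remains an inference, as NaOH also loosens walls and cleaves ferulate esters.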